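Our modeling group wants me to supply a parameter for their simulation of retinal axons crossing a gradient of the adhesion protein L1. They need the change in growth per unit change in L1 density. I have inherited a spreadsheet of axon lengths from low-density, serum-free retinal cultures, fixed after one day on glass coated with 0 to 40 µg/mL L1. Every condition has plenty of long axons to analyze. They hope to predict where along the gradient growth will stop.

There are long axons at zero L1. Something else is therefore carrying growth, probably proteins the cells deposit on the glass. A slope fitted here could tell the simulation that L1 hardly matters and axons never stop. Subtracting the baseline cannot recover a hidden threshold, and coating concentration isn't surface density anyway.

The parameter has to come from a surface that supports nothing without L1. I'll use hexagonal gold nanodot patterns with polyethylene glycol (PEG) silane covering the glass between dots. Nickel-charged thiol-nitrilotriacetic acid on the gold will hold the ectodomain by a membrane-proximal His tag, facing outward. At one molecule per dot, density per µm² equals 1.155 × 10⁶/d², where d is spacing in nanometers. I'll begin near native density and widen the spacing until attachment fails.

Reports of this masking are inconsistent, so I'll compare bare and PEG-only glass with our cells, requiring the latter to remain empty throughout. The modelers will get separate attachment and length curves, sampled more finely around any sudden drop. They may need a threshold instead of a slope.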